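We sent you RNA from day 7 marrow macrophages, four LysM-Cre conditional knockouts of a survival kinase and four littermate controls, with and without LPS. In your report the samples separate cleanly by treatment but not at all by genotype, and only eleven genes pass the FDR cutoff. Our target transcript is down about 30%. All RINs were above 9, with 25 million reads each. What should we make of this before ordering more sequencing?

Hold off on sequencing. My best bet is that cells which deleted the kinase died or were outgrown, leaving mostly macrophages that escaped Cre. Your RNA quality, depth and clear LPS response argue against a technical failure, and more reads won't fix a mixed population.

First, check coverage over the floxed exon in the existing alignments, mouse by mouse, which will also expose genotype mix-ups. If that exon is nearly absent, deletion worked and the 30% figure reflects a stable shortened transcript. If a blot confirms that the protein is gone, the kinase may simply have little transcriptional effect here.

If the exon is largely retained, measure the intact allele by genomic qPCR on days 3, 5 and 7 of a fresh culture, with cell counts and a final blot. Deletion that rises and then falls, or low knockout yields, points to selection. Consistently low deletion with normal yields suggests inefficient Cre, which a flox/null cross should help.

For selection, differentiate first and then delete, using CreERT2 with 0.5 to 1 µM 4-hydroxytamoxifen and treated Cre-only controls. Harvest as soon as the protein disappears. Cas9 nucleofection or a selective inhibitor is quicker if you lack the mice.

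Resequence once you see at least 80% protein loss, and meanwhile don't read these data as showing that the kinase is dispensable.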